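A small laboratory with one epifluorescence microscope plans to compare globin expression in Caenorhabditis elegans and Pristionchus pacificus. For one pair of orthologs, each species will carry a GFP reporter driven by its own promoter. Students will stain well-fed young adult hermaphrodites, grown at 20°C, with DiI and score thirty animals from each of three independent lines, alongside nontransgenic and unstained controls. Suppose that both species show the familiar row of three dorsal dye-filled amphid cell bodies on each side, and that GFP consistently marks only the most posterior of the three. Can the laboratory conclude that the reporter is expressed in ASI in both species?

We have two things to establish: that the signal is real, and that the cell has the name we give it. Nontransgenic animals address autofluorescence, and unstained animals address DiI bleeding into the GFP channel. Three independent lines with thirty animals each make mosaicism or a peculiar array an unlikely explanation, while stage, feeding and temperature are matched. We can accept that GFP marks the posterior dorsal dye-filled cell.

Now we name it. In C. elegans, the dorsal trio runs ASK, ADL, ASI from front to back. That shortcut works because the cells were independently identified by their anatomy, and the subset that takes up dye is known. So we can call the C. elegans cell ASI.

To carry the rule into P. pacificus, we need the same three neurons to fill and their cell bodies to keep the same order. Seeing three cells demonstrates neither. Dye uptake depends on ciliary structure and the surrounding glia, and amphid endings differ between these species, with P. pacificus lacking the elaborate wing cilia of C. elegans. If ASI failed to fill and a neighbour filled instead, we could see an identical row. Scoring more animals would reproduce that mistake perfectly.

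Could the reporter settle it? Orthologous promoters make a shared cell plausible, but conservation of expression is the thing we are testing, so using it to identify the cell would be circular. Nor can we simply borrow a C. elegans ASI marker, whose expression may also have shifted. We would need anatomical tracing or a marker already tied to that neuron in P. pacificus, and these observations supply neither.

There remains a real risk of giving two different neurons the same name. We should report expression in ASI in C. elegans and in the most posterior dorsal dye-filled amphid neuron in P. pacificus, leaving its homology to ASI provisional.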